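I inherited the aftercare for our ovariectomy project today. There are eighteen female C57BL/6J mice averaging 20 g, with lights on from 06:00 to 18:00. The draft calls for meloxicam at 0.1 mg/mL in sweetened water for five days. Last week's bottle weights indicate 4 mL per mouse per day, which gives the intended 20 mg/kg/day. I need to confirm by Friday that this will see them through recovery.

The bottles tell me how much they drink, but I also need to know when. Most drinking will be over by 06:00. With a half-life near 2.3 hours and no further intake, the fraction left at noon is 0.5^(6 ÷ 2.3), about 16%, and by 18:00 it is 3%. Afternoon levels will probably be below the estimated therapeutic range. That range comes from dogs and cats, so pain is not certain, but I cannot claim continuous cover.

Could I mix it stronger? No, because five days at this dose can already inflame the gut and cause weight loss or even peritonitis, and females fare worse. Starting early will not help either, since so little carries over.

I will propose carprofen in water to our veterinarian, with separate cover for surgery and early recovery, and confirm that it relieves ovariectomy pain. If our regimen is untested, I need plasma at 06:00 and 18:00 on early and late treatment days, plus stomach and small-intestine histology. Treated, unoperated mice will show whether the drug itself shifts our pain measures.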